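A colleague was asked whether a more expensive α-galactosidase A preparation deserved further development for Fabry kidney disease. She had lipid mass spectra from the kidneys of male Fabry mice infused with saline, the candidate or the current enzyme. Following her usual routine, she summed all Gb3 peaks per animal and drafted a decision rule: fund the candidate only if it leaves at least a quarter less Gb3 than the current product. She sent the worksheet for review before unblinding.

Most people would start with that total, but it could reject a better enzyme. Roughly half the kidney signal can persist because Gb3 with extra ceramide hydroxyls hardly responds. With half fixed, leaving 10% versus 20% of the rest would read as 55% versus 60%, failing her rule.

She should sum non-, mono- and di-hydroxylated Gb3 separately per mouse, then apply her threshold to the non-hydroxylated ratio of geometric means, considering its confidence interval. Both hydroxylated classes belong in the report as remaining storage. Evidence for their resistance is limited, so she should check them against saline.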